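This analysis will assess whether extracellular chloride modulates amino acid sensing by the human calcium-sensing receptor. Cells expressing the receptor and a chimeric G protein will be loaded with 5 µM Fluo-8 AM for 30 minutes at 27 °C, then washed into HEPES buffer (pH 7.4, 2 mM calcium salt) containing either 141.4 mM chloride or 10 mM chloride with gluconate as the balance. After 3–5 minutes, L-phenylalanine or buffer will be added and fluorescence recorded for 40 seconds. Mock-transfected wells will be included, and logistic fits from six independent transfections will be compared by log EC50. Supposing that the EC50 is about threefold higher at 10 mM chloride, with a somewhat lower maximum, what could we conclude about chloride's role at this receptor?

I first want to know whether chloride is the only thing the receptor sees changing. Going from 141.4 to 10 mM chloride introduces about 131 mM gluconate, which binds calcium. The binding is weak, with an association constant of roughly 15–20 per molar, but gluconate is in huge excess. Bound calcium will exceed free by about two to one or a little more, so 2 mM total leaves roughly 0.6–0.7 mM free, against nearly 2 mM in the chloride buffer. That equilibrium is established before the buffer reaches the cells.

Is a threefold fall enough to matter? Phenylalanine acts cooperatively with calcium at this receptor and needs a threshold level, typically around 1 mM, to signal well. The calcium response is steep in this range, so the fall could readily raise the phenylalanine EC50 threefold and lower the maximum. The unintended change is large enough to explain the whole result. Mock wells won't reveal it, because they lack the receptor.

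I also wonder whether gluconate disturbs calcium signalling generally, through changes in cell pH, volume or store filling. But exposure lasts only 3–5 minutes, and a 40-second response depends mainly on stores, which should stay largely filled at 0.6 mM external calcium. That might trim the maximum, but it is a much weaker explanation for the shift.

So I couldn't conclude that chloride modulates amino acid sensing. It may, but reduced free calcium predicts this same pattern and probably accounts for much of it. I would match free calcium using a calcium-selective electrode, expecting to need roughly 6–7 mM total in gluconate, and also test high-chloride buffer at about 0.65 mM calcium. If the latter reproduces the shift and matching abolishes it, calcium was responsible. A shift that survives matching, and recurs with a poorly binding substitute such as methanesulfonate, would support a role for chloride.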